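When does an unchanged result hide a real change? Two enzymes trim the protein annexin A2 on blood vessel cells grown in serum. Inhibit either, and the other still produces a fragment so similar that you might think the inhibited enzyme did nothing.

Or consider aphids on plants with defective antiviral silencing. They grow poorly whether or not the infecting virus carries its silencing suppressor, apparently through toxicity with it and reduced feeding without it. Both measurements merge two causes into one result.

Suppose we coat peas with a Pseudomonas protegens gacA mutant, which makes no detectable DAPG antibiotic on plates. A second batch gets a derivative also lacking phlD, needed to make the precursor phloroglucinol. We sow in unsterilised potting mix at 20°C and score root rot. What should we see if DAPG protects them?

Again we remove one source and record an outcome that a second could maintain. Like the uninhibited enzyme, phloroglucinol from the surroundings can probably keep the product coming, since the converting enzymes, PhlABC, still work without gacA. You could see equal protection and wrongly abandon DAPG.

Equal protection after deleting phlD settles nothing. Our two sources, unlike those trimming enzymes, share a final step, so add a gacA phlA strain to the pots. Then feed all three strains phloroglucinol at 50 µg/mL in agar, with unfed and cell-free controls, and measure DAPG. If the bypass operates, the phlA strain alone should protect less and make none when fed.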